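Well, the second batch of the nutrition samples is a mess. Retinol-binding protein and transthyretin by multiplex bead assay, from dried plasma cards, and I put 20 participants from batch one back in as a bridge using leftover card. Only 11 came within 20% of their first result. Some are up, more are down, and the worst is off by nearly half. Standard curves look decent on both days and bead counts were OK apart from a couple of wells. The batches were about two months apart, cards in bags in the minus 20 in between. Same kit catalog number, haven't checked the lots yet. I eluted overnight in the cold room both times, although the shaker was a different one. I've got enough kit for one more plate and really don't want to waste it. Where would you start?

I'd suspect the leftover card first, because plasma isn't evenly distributed and second punches come from different positions. If these are glass-fiber lateral-flow cards, the first 5 mm past the red cells can be much richer in protein, so later punches farther out would read low. Next come poorer elution and moisture during storage. A lot change alone should shift everyone similarly.

Before using the plate, exclude wells below about 35 beads, check lots and kit controls, and plot each participant's fold change for one protein against the other. If they move together, suspect sampling or elution, and check punch positions and eluate total protein. If not, suspect the assay or degradation.

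Then run a partial plate with six bridge participants, good and bad, in duplicate. Compare any saved eluates from both batches, plus punches matched for position on each shaker. If the old eluates still disagree, the difference arose before the assay. Try total protein normalization then, since one batch factor won't fix scatter. Keep the raw values too, as normalizing erases real differences in total protein between people.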